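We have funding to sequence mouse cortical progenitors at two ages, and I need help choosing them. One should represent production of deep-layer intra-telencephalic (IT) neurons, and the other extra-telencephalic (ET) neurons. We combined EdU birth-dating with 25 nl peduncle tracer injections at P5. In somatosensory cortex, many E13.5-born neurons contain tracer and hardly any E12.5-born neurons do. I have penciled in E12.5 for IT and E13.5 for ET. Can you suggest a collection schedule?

Provisionally collect E13.5 for ET and E14.5 for IT, and verify those ages before sequencing. Your choice of E12.5 treats untraced cells as IT. Small peduncle injections miss that cohort, but it also lacks callosal labeling and may be a TLE4-positive layer 6 population. Your comparison could therefore run backward, presenting early progenitor genes as an IT program.

First, pulse new litters at each of the three ages. At P5, before transient IT axons are pruned, saturate the corpus callosum itself with 0.5% fluorescent cholera toxin B, using two deposits of about 460 nl.

Next, harvest at P10 and check the opposite cortex. Keep brains in which most upper-layer and layer 5A neurons, and about 30% of deeper neurons, carry tracer. Calculate the labeled proportion of excitatory EdU cells for each layer and age, and choose your IT date from those values.

Expect E14.5 to supply most layer 5 IT neurons and around half of layer 6 IT neurons. Describe both samples as enriched, since E13.5 also produces some IT cells.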